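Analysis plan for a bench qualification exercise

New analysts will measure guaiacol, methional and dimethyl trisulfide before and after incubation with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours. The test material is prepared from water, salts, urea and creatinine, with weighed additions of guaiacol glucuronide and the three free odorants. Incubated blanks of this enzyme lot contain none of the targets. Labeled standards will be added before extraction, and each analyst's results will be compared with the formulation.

Standard amounts will follow the formulation. In donated urine, enzyme treatment can increase methional and dimethyl trisulfide tenfold or more from unidentified precursors, so their spikes must reflect measured release. This material has a fully known composition and lacks those urinary precursors. Both sulfur standards will therefore be dosed at nominal concentration × aliquot volume, with no multiplier after incubation. The guaiacol standard will match free guaiacol in untreated portions, and free guaiacol plus the molar equivalent of its glucuronide in treated portions. The routine calibration range will apply.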